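Things declared dead often keep a little life, and the next step in a protocol can make much of it. That's the thread in today's reading. Dried soil can come through heavy irradiation with a few resistant bacteria intact. Add water and they may multiply, to be counted along with whichever strain was deliberately introduced.

Then there are enzymes that hold an iron-sulfur cluster by three cysteines. Replace one, rebuild the cluster, and considerable activity can remain, probably because the rebuilding mixture is rich enough to fill a poor site. The cysteine gets wrongly written off. Now to my own bench.

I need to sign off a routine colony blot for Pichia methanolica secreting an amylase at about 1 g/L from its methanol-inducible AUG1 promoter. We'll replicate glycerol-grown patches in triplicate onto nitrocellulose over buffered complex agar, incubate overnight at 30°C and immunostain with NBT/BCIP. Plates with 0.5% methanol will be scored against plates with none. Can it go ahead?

Our zero is an intact system denied its trigger, followed by steps that would enlarge anything it still does. The uninduced patch is my irradiated soil, and protein capture and amplification could flatter it as rebuilding flatters the mutant enzyme. We might see no contrast and discard a good strain as unregulated. Soil can be autoclaved, but I can't add less methanol than none, so I need a control without the gene.

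In ordinary Pichia pastoris blots on this agar, a strong AOX1 secretor can look the same at zero and 1%, probably from derepression plus saturation. Only a weak one is known to shade in gradually, over about 0.05–0.2%. That's scant evidence from another species, so I'll check ours first. I'll add an empty-vector strain as the negative, incubate the methanol-free plates elsewhere, wash off the cells and develop everything equally. If the producer alone is dark without methanol, I'll assess induction by Western blotting serial dilutions of supernatants from cultures at matched density.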